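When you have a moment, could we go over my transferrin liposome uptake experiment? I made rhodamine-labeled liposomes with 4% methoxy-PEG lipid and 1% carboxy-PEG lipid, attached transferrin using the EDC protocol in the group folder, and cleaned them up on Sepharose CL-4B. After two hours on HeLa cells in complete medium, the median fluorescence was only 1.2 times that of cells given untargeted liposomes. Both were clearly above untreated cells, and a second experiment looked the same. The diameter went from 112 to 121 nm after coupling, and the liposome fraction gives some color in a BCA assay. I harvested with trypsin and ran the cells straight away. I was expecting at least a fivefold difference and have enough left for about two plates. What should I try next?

I'd first check that the transferrin is iron-loaded, then try a short, serum-free uptake with a competition control. The size increase and BCA color don't prove coupling, since slight aggregation increases diameter and lipids interfere with BCA.

These are the likely causes, in the order I'd check them:

- The transferrin may lack iron. Apo-transferrin binds poorly at neutral pH, and acidic coupling buffer can release iron from holo-transferrin. Reload an aliquot with ferric citrate or ferric NTA in bicarbonate-containing buffer, then desalt.
- Too little active protein may be attached. Run both liposome preparations on SDS-PAGE beside transferrin standards. A faint band means low loading, while high molecular weight material suggests EDC crosslinking.
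- Background uptake may be hiding the effect. Nonspecific uptake accumulates over two hours, and serum proteins can mask the ligand.

On the first plate, preincubate for 30 minutes in serum-free medium with 0.1% BSA. Add fluorescence-matched liposomes at about 50 µM lipid for 30 minutes. Compare untargeted, targeted and iron-reloaded targeted liposomes, each with and without 1 mg/mL holo-transferrin. Include fluorescent transferrin as a positive control, and subtract the untreated median before calculating ratios.

If free transferrin blocks the extra uptake, targeting works, and the second plate can test dose and serum. If the positive control fails, try fresh, subconfluent cells. If only the positive control works, use the second plate for binding at 4°C, harvesting with EDTA because trypsin can remove surface-bound liposomes.

If there is still no specific binding, remake them. Activate with EDC and sulfo-NHS, remove the excess, then add holo-transferrin at pH 7.5, ideally on a PEG longer than the methoxy-PEG. Fivefold may be optimistic, and a reproducible two- to threefold gain that competes away would be a good result.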